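How much can a harsh treatment leave behind? The detergent Empigen is often thought to remove from RNA every protein that isn't bound directly or crosslinked. Yet the exon junction complex, a protein assembly deposited during splicing, clamps around the strand and stays. Capturing even an indirectly attached member brings the RNA along.

Spiders stored in 95% ethanol at room temperature offer another answer. Years later they can supply thousands of gene sequences from RNA, probably because drying slows decay and short overlapping pieces suffice. The chemistry differs, but in each case the detected feature is tougher than its surroundings.

**Worked case**

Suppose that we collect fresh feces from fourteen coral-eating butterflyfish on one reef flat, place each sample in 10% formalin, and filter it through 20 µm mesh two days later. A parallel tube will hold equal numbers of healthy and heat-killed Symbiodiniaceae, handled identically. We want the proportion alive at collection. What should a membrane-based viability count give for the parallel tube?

Every cell will be killed before it is tested, but the loss of a whole system need not abolish each of its measurable properties. Formalin takes the place of the detergent or the years in ethanol, and the barrier to dye takes that of the clamp or RNA fragments. Predicting that all cells will score dead may therefore underestimate what is recoverable, and push us towards shape alone, which probably overcounts the living.

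Unlike the clamp, this barrier has no established explanation, and its persistence rests on limited evidence. Symbiodiniaceae fixed alive in 10% formalin reportedly keep trypan blue out, while previously dead cells take it up. The tube should thus give about half golden-brown and half blue after five minutes in 0.16% dye. Confirm this, and that each control alone gives the proper color. Then stain the feces identically and report brown/(brown + blue) for each fish.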